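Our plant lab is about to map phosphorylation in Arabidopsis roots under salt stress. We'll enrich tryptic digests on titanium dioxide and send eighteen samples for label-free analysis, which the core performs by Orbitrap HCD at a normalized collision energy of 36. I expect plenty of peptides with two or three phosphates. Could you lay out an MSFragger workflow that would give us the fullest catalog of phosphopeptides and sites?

A quick search with default phosphate settings could leave many good spectra unassigned and make your catalog look thinner than it is. Much of the phosphate drops off at this energy. In human samples measured this way, treating it entirely as a labile mass offset gives roughly 30% more matches than treating it as a variable modification, and roughly 15% more than the seemingly safer hybrid of both. Those margins may differ in roots, so let a few of your own files decide.

First, build the fully labile search. Clear phosphate from the variable modification list, activate labile mode, and supply offsets of 0, 79.96633, 159.93266 and 239.89899 Da, limited to S, T and Y. Switch on delta mass localization and give −18.01056 Da as the fragment remainder. The diagnostic and peptide remainder fields stay blank. Leave neutral loss removal enabled, as that remainder matches the mass of water loss. Have mass shifts reported as variable modifications.

Second, prepare three alternatives that allow one, two or all three of the phosphates as variable modifications, with offsets covering the rest. You now have variable-to-offset splits of 0:3, 1:2, 2:1 and 3:0. Search a few control and salt-treated files with each, validating with Percolator at 1% FDR.

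Third, localize the sites. A summed offset will recognize your doubly and triply phosphorylated peptides but cannot say which residues are modified. For the labile results, one option is PTMProphet in lability mode with the phosphoric acid neutral loss left out.

Fourth, tabulate matches, unique peptides and confidently localized sites for every split, keeping peptides with one phosphate apart from those with several.

Adopt 0:3 if it wins and sacrifices no sites. Failing that, pick the strongest hybrid, or 3:0 if it tops the table, and process all eighteen samples with your choice.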